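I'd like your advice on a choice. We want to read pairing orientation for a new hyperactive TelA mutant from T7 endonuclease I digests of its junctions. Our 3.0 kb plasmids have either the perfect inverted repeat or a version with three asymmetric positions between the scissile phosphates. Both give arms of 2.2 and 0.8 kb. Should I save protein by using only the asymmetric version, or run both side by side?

A small change in the middle of a repeat leaves most of its symmetry in place. If symmetry encourages an enzyme to make extra cuts, which is plausible but unproven, a nearly symmetric substrate can't be assumed to behave like an ordinary one.

You need arms to remain paired, at 3.0, 4.4 and 1.6 kb. Should your only plasmid give 2.2 and 0.8 kb instead, you'd have no orientation information, and might blame the construct or decide that the mutant makes no junctions.

At perfect repeats, junctions from hyperactive TelA are cut mainly into single arms, even in a mild digest. With three asymmetric positions, the same plasmid can give either clear two-arm products or mostly single arms. Nobody knows why, although the mutant or the digestion conditions may matter.

Run both, therefore. Form junctions on supercoiled DNA, linearize, purify the slow species, and digest them identically, starting at 3 units for 10 minutes at 30 °C. Give each an undigested lane and a lane of digested unreacted linear substrate. If the asymmetric site gives clear two-arm bands with your mutant, use it. If both give single arms, lower the nuclease and take earlier samples to look for paired arms before assigning any orientation.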